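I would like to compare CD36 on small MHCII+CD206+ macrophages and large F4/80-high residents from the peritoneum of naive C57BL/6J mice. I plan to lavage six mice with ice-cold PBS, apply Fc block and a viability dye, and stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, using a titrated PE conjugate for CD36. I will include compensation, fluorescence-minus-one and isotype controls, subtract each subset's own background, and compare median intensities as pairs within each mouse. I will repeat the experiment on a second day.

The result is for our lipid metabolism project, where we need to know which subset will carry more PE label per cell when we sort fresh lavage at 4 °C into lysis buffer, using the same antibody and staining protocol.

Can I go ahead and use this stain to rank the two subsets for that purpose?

The quantity you need is PE per cell on freshly lavaged, cold, stained macrophages, and that is very nearly what your cytometer will measure. This matters because most of the objections I would raise to a CD36 comparison concern the step from fluorescence to biology, which you aren't taking.

The large residents have more membrane, so they could be brighter without having a higher density of CD36. They also tend to be more autofluorescent. Size is no problem here, since a bigger cell carrying more label really does bring more into the tube. Autofluorescence and spillover from the very bright F4/80 stain could mislead you, but compensation and each subset's own fluorescence-minus-one background deal with those.

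Then there is the conjugate itself. An antibody can stick through Fc receptors, PE is a large protein that can contribute some binding of its own, and the two subsets may differ in both respects. Your Fc block should reduce this, and the isotype will give you a rough idea of what remains. But any PE held that way will also be there during the sort, so it belongs in your total. For that reason, the background to subtract is the fluorescence-minus-one value, since subtracting the isotype would remove real label.

CD36 is also an uptake receptor, and an antibody bound to it could trigger internalization or interfere with lipid binding. On ice, and then at 4 °C, I expect very little trafficking, and the cells go straight into lysis buffer with no later functional assay to disturb. Likewise, intracellular CD36 or an epitope hidden by bound ligand would go unstained in both the comparison and the sort. Surface CD206 may be fairly dim, but the same staining will define the cells you collect on both occasions.

Six mice compared as pairs, with a repeat on another day, should show whether any useful difference is consistent. I can't tell you which subset will be brighter, but I am confident that the measurement fits your purpose. Go ahead as planned.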